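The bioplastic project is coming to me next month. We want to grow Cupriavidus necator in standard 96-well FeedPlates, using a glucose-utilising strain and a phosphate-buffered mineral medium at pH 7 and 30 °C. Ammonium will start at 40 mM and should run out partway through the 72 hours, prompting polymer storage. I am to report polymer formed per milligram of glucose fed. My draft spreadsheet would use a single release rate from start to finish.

Delivery from glucose crystals in silicone can depend on the liquid above them. In standard plates with cell-free Wilms-MOPS medium at pH 7.5 and 37 °C, measurable delivery is about halved by ammonium above roughly 20 mM. I cannot assume that for our cooler phosphate medium. If it carries over, though, the feed would rise just as polymer storage begins, and my single rate would miss it.

I will start with six cell-free wells, three with 40 mM ammonium and three without, matched for pH and osmolality. After shaking for 24 hours at 30 °C, I will weigh for evaporation and assay glucose. Wells ordinarily differ by up to about 10%, so I am looking for a gap clearly beyond that.

For the calibration itself, each well gets 1 mL of uninoculated medium with 0.2 g/L sodium azide, which prevents growth and is toxic. I will sacrifice three wells per time point across 72 hours, again correcting for water loss. The fit is mass = rate × time + initial burst. With ammonium present, I will fit and predict only below 13 mg because of saturation.

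The constants must be ours. The familiar 0.9 mg burst belongs to standard plates in Wilms-type medium. Switching to “high release ++” silicone would also mean a new fit, since it has a bigger burst and scarcely reacts to ammonium, pH or osmolality in Wilms-MOPS.

In live wells, I will follow ammonium and pH. I will call the cultures glucose-limited only if residual glucose is near zero and oxygen transfer settles to a low plateau. My denominator will be labelled as delivery, which need not equal uptake.

Since we are deliberately exhausting ammonium, I will calibrate at both starting and final conditions, including any fall below pH 6.5. If the lines agree within tolerance, I will keep one rate. Otherwise, I will report the yield range that the two lines give.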